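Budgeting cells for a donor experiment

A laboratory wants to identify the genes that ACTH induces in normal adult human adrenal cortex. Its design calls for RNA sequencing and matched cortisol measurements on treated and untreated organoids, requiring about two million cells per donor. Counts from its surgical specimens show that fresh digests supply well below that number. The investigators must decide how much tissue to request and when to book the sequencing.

Expand the cells in matrix-free suspension, because the whole budget depends on recovering them at each passage. Matrigel domes, the customary choice for organoids, tend to give adherent growth with these cells and the loss of most at passaging. The probable explanation is that adult cortical cells proliferate only modestly and rely on joining one another, which a gel restricts.

Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, rinse twice with PBS, and add about 30,000 cells per well in adrenal organoid medium. Preserve the floating aggregates when feeding every third day.

For each passage, expansion equals cells recovered divided by cells seeded. Divide the target number by the product of these factors, counting no further than passage three, to obtain the starting requirement. If a pilot indicated fivefold overall expansion, two million cells would require 400,000 initially, or fourteen wells. Allow a margin, since donors differ and experience is limited.

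Book sequencing for a harvest by passage three. Later passages add little, so any shortfall should be met with more starting wells.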